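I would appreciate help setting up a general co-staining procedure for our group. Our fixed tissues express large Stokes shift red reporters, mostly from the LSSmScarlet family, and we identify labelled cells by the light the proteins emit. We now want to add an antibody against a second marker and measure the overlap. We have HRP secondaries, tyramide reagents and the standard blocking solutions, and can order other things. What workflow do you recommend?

Most people would begin with the standard HRP workflow and soften its peroxidase block from 3% hydrogen peroxide to 0.3%. Yet either strength can eliminate the fluorescence of LSSmScarlet proteins in 15 minutes at room temperature, including versions that withstand acid, guanidinium and photobleaching. Even the more tolerant mCRISPRed can lose about half its signal at the lower strength. Dim cells disappear first, distorting any overlap measurement.

Make peroxide-free detection your default. Order secondaries conjugated to a far-red fluorophore. As starting conditions, use three PBS washes of 5 minutes, an hour in 5% normal serum plus 0.3% Triton X-100, and then the primary, washes and secondary.

Reserve tyramide for markers that need amplification, and try it first with no peroxidase block. A control given tyramide without HRP conjugate will tell you whether endogenous enzyme is a real problem. Thorough perfusion helps by clearing blood. Bear in mind that amplification buffer usually supplies roughly 0.0015–0.003% peroxide of its own. Its effect on these reporters is unsettled, so test it and use short development times.

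For tissues that truly require the block, change how you identify labelled cells. One option is a validated anti-reporter antibody whose epitope survives and whose host differs from that of the other primary. The other is to capture the reporter before treatment and register the two sets of images.

Require a pilot for every new protocol. Acquire the same cells at identical settings before and after all steps, with a buffer-only section in parallel. Subtract background from both readings and take after divided by before as the retention. Verify that cell numbers hold up, particularly among low expressers.

These precautions rest on limited evidence, which does not define a harmless dose, the precise loss in fixed tissue or the behaviour of other protein families. Assume the block is incompatible until your pilot shows otherwise.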